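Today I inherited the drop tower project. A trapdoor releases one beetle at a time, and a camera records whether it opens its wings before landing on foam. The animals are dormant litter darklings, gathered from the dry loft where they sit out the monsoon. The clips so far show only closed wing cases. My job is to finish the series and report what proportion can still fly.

Most people would first raise the trapdoor to give the beetles longer to react. But a drop is just a mechanical toss, and dormant darklings can ignore being airborne while remaining able to fly. I could film hundreds of falls and wrongly declare them all flightless. Light or food may be ignored too.

What still matters to these animals? They went into that loft to stay dry. I need to put them somewhere wet that they cannot walk away from.

I'll lay an earthen tile in a plastic tray, away from the sides, and pour in water until it is half covered. About 20 randomly chosen beetles will go on the exposed wet face. I'll note how many fly, stay or enter the water, using a fixed cutoff well beyond the slowest takeoff in a pilot.

This has only qualitative backing from one species, so if nothing flies I'll check it with active adults and try another escape stimulus. Whatever proportion I get is a minimum, since some able fliers may sit tight.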